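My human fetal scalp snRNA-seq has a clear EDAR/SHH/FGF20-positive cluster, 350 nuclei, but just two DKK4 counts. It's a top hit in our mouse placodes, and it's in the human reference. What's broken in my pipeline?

Probably nothing is broken. My best bet is a species difference: DKK4 is strong in mouse placodes but appears to be barely expressed in uncultured human fetal skin, even in placodes expressing other Wnt targets.

Poor nuclear capture could contribute, especially if your mouse data came from whole cells. DKK4 is short, whereas snRNA-seq favours long, intron-rich transcripts. FGF20 is also compact, though, so strong counts for it would weaken this explanation.

Stage could matter too, as transient expression remains possible. Dkk4 marks early mouse placodes, while SHH persists into hair germs and pegs, so your cluster may be older than its mouse counterpart. Check the donor's age and histology, and look for DKK4 in neighbouring EDAR/LEF1-positive, SHH-low basal nuclei. If your human reference is an expression atlas, compare its age, body site, culture history and use of cells or nuclei.

A counting problem is unlikely but quick to exclude by opening that cluster's reads at DKK4 in IGV. If there is a pile of reads, check their mapping quality, strand and gene assignment tags. Reads beyond the annotated 3' end or shared with an overlapping feature can be discarded, in which case correct the GTF and recount. If the locus is nearly empty, recounting won't help. Also confirm that those two counts come from the original matrix, before ambient RNA correction, and that DKK4 is in the probe set if you used a probe-based kit.

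To settle it, run RNAscope or HCR for DKK4 with EDAR and SHH on uncultured, age-matched scalp, adding a younger specimen if possible. Expect placodes without DKK4, so validate the probe on human explants induced for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. Signal there with blank native placodes supports a species difference. Clear DKK4 in native SHH-positive structures points to poor nuclear capture, while signal confined to the earliest placodes points to stage. RT-PCR won't settle it, since even trace transcripts give a band.

Meanwhile, keep the cluster as placode or early follicle epithelium, check LHX2, WNT10B and LEF1 for support, and describe DKK4 as barely detected in this assay.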